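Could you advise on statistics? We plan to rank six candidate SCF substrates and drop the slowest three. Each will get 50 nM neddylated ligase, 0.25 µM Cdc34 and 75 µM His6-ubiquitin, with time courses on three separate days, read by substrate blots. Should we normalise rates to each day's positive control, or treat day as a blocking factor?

Before choosing, notice that all six rates will be measured through a single labelled substitute for a natural molecule. A label changes the surface that partners meet, and they needn't all respond alike. Chemists run into this when imaging peptide fibers: how well two components seem to mix depends on which carries which dye, probably because the dyes perturb them unequally. Imaging more fibers doesn't help.

Your equivalent of the dye is the His6 on ubiquitin. It can greatly weaken modification of one substrate while another, with the same ligase, proceeds normally. We don't know why, or how commonly, but you could discard your best candidate with tight error bars and a healthy control. Neither analysis corrects an error peculiar to one substrate.

I'd run the whole series with untagged ubiquitin at the same concentration, which your blots already allow. Calculate conversion as 1 − U(t)/U(0) from the unsaturated, unmodified band, take the initial ligase-dependent rate, and then block by day. If you must keep the tag, validate it side by side against untagged ubiquitin for all six, with the E2 unchanged, and drop nothing on a weak tagged result alone.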